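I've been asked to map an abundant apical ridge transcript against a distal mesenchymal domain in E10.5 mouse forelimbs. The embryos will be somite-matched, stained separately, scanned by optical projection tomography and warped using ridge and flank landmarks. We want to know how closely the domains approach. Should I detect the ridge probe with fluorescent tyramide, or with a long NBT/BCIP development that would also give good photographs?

Age differences are the obvious worry, but somite matching covers those. What bothers me more is asking a composite picture which of two touching compartments owns a signal. If it can't divide them, whatever lies alongside gets counted within. People selecting antibodies on cultured cells have this trouble: binders to the matrix around the cells come through as binders to the cells themselves.

My equivalent of that matrix is the ridge. Dark precipitate would blot out its autofluorescence just where I need landmarks. My instinct says I'd place them too deep, push the signal outward and get a gap. But the known error runs the other way, probably from limited resolution combined with poor landmarks. Ridge signal lands in mesenchyme, and I'd report overlap between domains that might only touch.

So I'll use tyramide with a peroxidase-linked antibody, and keep glutaraldehyde out of those embryos. The unstained reference gets 4% paraformaldehyde plus 0.2% glutaraldehyde for brighter anatomy. I expect less overlap, but even this map won't reliably divide the layers, so I'll judge the boundary itself from double-labelled sections.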